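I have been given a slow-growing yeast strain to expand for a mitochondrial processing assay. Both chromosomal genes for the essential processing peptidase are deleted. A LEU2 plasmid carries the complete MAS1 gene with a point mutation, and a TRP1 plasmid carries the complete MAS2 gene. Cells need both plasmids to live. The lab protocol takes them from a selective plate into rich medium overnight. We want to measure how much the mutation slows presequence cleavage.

The key step is to read what each plasmid encodes, and here each holds a separate, complete gene. I would insist on continuous double selection if they held overlapping pieces of one gene, because recombination could then restore it and let faster cells discard a plasmid. These inserts have no divided gene to restore, and neither subunit can replace the other, so survival maintains both plasmids. I will follow the usual rich-medium overnight, treat the control identically, harvest in log phase and measure cleavage.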